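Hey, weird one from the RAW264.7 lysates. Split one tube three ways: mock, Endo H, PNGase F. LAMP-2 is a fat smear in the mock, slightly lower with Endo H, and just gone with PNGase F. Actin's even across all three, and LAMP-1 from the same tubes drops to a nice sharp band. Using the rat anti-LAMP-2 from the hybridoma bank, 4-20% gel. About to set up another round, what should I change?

Change the antibody. Check whether yours is clone GL2A7, which can stop recognizing mouse LAMP-2 after PNGase F, possibly because its epitope depends on the N-glycans. That doesn't happen everywhere, so confirm it, but even actin and sharp LAMP-1 argue against proteolysis or general sample loss.

Before digesting again, reprobe this membrane with a rabbit antibody against a mouse LAMP-2 peptide, ideally validated on the deglycosylated protein. A cytoplasmic tail antibody is safest, though isoform specific. A band around 40 to 45 kDa settles it. That's also where actin runs, so check you didn't cut that strip away and that no old signal remains.

If it's still blank, the stripped protein may be aggregating. Look for signal in the wells, denature at 70 °C for 10 minutes and don't boil after digestion.

If you only have the rat antibody, sample the digest at 0, 5, 15 and 60 minutes. Signal fading as it steps down supports epitope loss.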